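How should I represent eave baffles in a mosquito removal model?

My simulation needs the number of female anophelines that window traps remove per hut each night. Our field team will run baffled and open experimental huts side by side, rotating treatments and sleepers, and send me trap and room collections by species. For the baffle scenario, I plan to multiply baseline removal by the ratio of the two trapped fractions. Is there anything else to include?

Use the ratio of trap counts as your multiplier. A ratio of fractions gives the same answer only if the total collected stays constant. With baffles, the trapped fraction can climb about 20 percentage points while fewer anophelines turn up in the room and catch does not detectably improve. Your simulation would then remove mosquitoes that the data don't support.

This is known from double 3D-Screen traps at one Tanzanian location, and it isn't established for other baffle designs, treated nets or real houses. Results also vary from lab to lab, so test it on your team's data:

1. For each species, list trap count T, room count R, their sum and T/(T+R) per hut-night. Keep culicines out of the anopheline figures.
2. Estimate baffled-to-open ratios for T, R and the sum, with confidence intervals, controlling for hut, sleeper and date.
3. See which count moves the fraction. Suppose T and R both start at six and R drops to two. The fraction goes from half to three-quarters, yet removal is still six.
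4. Multiply baseline removal by the trap ratio and carry its uncertainty through the simulation. Report the control counts as well, since modifying those huts can alter your baseline.

As for why it happens, the smaller room count is probably the main reason the fraction rises, but the behaviour behind that is unsettled. Baffles may simply let fewer mosquitoes in. They may instead steer a larger fraction of entrants into the trap, with reduced entry or sampling noise masking the gain. Separating these requires entry and exit measurements. Your multiplier is the same under either explanation.

Model greater removal if the trap interval is above one, and less if it is below. If it straddles one, report no demonstrated gain, noting that the matter is unresolved if a useful gain fits within it. In that case, give baffles no extra removal in the main scenario and use the limits for sensitivity runs.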